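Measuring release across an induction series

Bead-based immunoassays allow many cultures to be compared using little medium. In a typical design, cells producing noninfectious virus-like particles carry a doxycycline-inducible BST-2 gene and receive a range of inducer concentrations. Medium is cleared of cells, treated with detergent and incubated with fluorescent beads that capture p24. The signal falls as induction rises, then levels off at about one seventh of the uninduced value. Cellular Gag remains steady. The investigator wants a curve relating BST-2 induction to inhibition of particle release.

The curve should be built from particle-associated antigen, which must be separated before detergent is added. Capture beads, like ELISA wells, bind capsid whether or not it came from a particle. As BST-2 rises, fewer particles leave the cells, but free antigen may keep accumulating until it provides most of the signal. The plateau may thus mark the soluble background while particle release continues to fall. A sevenfold decline in whole medium can accompany a particle decline of twentyfold or more, however precise the instrument.

Begin by retaining an input sample of clarified medium at every dose. Sediment equal volumes at 23,000 g for three hours, or use an ultracentrifuge and a 20% sucrose cushion for cleaner pellets. Run the input, pellet and residual liquid in the bead assay, and multiply concentrations by the corresponding volumes. The separated amounts should total the input. A shortfall matters most at high induction, where losing a scant pellet mimics stronger restriction.

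Next, calculate the pelletable fraction at each dose as f = pellet antigen / input antigen. The two versions of the curve are linked as follows:

Pellet ratio = whole-medium ratio × f(uninduced) / f(induced).

For example, hypothetical fractions of 0.8 and 0.2 would turn a sevenfold ratio into a 28-fold ratio. Plot the pellet ratios after accounting for cellular Gag. Confirm the largest by diluting the uninduced pellet stepwise on an immunoblot until the capsid bands match. Inspect Gag cleavage as well, since the assay antibodies may miss the precursor. Equating antigen with particle number also requires similar Gag content per particle.

This bias has not appeared in every laboratory, so it must be checked in each system and no correction factor can be borrowed. Whole medium is adequate if f proves similar across doses. Where f is unknown, label the curve as supernatant antigen and regard its fold changes as probable lower bounds on the particle effect.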